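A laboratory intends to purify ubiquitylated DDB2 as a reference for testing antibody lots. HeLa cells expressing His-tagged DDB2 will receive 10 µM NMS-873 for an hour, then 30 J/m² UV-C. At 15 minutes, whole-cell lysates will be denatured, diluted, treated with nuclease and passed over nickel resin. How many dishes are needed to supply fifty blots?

Losing DDB2 in the chromatin pellet would be the familiar fear, but the nuclease step addresses it. The yield depends more on the decision to protect a product before its manufacture has begun. If the protection also prevents a raw material from being recycled, there may be little product to protect.

The raw material here is ubiquitin, probably caught in other conjugates by the time of irradiation. Scaling up could consume stacks of dishes and deliver mostly unmodified DDB2.

Advance p97 inhibition can suppress induced ubiquitylation much as proteasome inhibition can, even though it increases the DDB2 held at lesions. Because this is not seen everywhere, measure it before ordering cultures. Process equal numbers of pretreated and vehicle cells, with and without UV, and compare ubiquitin signal per recovered DDB2. Unless the drug improves on vehicle, omit it. Then dilute the better preparation serially to find how many clear lanes one dish supplies, divide fifty by that number, and add a margin for handling losses.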